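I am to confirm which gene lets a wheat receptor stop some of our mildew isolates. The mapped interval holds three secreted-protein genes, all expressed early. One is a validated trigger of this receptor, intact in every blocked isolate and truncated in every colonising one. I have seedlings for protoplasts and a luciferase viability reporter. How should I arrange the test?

Pairing each gene with the receptor would test it in isolation, and a factor that works against another signal looks idle when that signal is missing. That matters when a mapped locus encodes a suppressor, while the trigger sits elsewhere, shared by all isolates. I would then need receptor, trigger and candidate together to see anything.

Here, though, the trigger lies inside the interval, and its truncation already accounts for which isolates colonise. No difference is left for a suppressor to explain.

So I will use ordinary pairs, expressing the receptor with each allele, beside receptor-only and receptor-free wells. I expect receptor-dependent death with the intact trigger and none with the truncated version.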